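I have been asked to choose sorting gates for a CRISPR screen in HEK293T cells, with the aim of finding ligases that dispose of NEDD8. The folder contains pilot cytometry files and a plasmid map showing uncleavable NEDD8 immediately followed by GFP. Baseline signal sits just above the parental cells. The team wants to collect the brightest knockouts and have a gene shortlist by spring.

My gates only work if stabilization makes cells brighter. With NEDD8 directly ahead of GFP, the protein barely fluoresces in mammalian cells, so real hits would go uncollected. I will first add an eight-residue linker, which should recover signal without slowing degradation. That fix is not established across cell lines, so I will force accumulation in ours with a ubiquitin E1 inhibitor and calculate added fluorescence per added band intensity. A destabilized GFP known to fluoresce goes on the same blot. If ours falls severalfold short, the linker needs reworking before we sort.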